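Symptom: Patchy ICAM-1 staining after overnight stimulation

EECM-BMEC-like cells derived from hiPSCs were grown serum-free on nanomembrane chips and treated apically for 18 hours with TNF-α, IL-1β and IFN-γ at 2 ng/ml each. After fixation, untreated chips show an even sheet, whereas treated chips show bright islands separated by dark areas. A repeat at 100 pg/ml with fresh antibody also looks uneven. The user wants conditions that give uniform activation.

Likely cause: The dark areas have probably lost their cells. In these cultures, even 50 to 100 pg/ml of each cytokine causes cell loss, so the repeat was still too strong.

Check: Look for missing nuclei and interrupted junctions. On the next run, scan each entire membrane by phase contrast while the cells are alive, noting whether gaps exceed one cell in size. Gaps present before fixation cannot be staining artifacts.

Remedy: Test 0, 1, 10, 25, 50 and 100 pg/ml per cytokine, keeping the medium, duration and treated side unchanged. After recording coverage, measure lucifer yellow passage for one hour, since a continuous sheet can still leak. Then normalize ICAM-1 to same-day controls and count nuclei. List any chips too damaged to assay, or the injury will be understated.

About 10 pg/ml should activate the cells with at most mild leakage, while about 25 pg/ml disrupts most barriers. This guidance rests on one line and platform, and the cell loss threshold is only qualitative, so choose from your own series.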